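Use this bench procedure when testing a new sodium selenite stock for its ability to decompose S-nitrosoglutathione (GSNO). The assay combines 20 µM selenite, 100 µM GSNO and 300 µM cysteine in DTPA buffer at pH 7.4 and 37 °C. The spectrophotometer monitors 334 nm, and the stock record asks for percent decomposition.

1. Scan GSNO first, then every 30 seconds for 30 minutes after adding selenite and cysteine, because decomposition can finish within about five minutes.
2. Find the lowest value of A = A334 − A500. Secondary products subsequently lift even this corrected signal to a plateau that can suggest half the GSNO remains.
3. Enter 100 × (A_start − A_min)/A_start and its time. Write "at least" if absorbance rebounds, since product formation may overlap decay.
4. Confirm that the 334 nm band has vanished, because leftover absorbance alone does not establish leftover GSNO.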